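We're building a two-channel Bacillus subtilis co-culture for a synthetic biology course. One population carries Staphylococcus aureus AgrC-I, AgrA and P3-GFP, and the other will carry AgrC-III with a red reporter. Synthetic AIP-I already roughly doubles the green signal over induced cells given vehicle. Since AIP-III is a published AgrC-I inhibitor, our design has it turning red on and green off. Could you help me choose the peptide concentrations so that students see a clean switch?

Check the off state first, because AIP-III will probably turn green on. It inhibits in S. aureus, but in B. subtilis you should expect about 70% of AIP-I's effect.

Titrate it alone and against AIP-I. From blank-corrected fluorescence per OD600, compute (sample − vehicle)/(saturating AIP-I − vehicle). If AIP-III alone scores well above zero, try AIP-II with AgrC-II as your second channel, testing both cross-pairings in B. subtilis.

Your twofold range probably reflects basal AgrA activity, so try less inducer, then recheck growth and inhibition before fixing doses.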